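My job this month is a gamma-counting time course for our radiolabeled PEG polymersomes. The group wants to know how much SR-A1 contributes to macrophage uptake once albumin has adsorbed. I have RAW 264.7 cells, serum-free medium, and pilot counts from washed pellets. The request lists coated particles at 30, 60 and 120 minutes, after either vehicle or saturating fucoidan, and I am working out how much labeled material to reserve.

I need to reserve at least double, because every time point also needs protein-free particles with and without fucoidan. Saturating fucoidan can push their uptake upward in these cells. Treating the drop in coated-particle counts as the receptor's share could therefore understate it or miss it entirely.

First I'll titrate fucoidan to saturation on both preparations, using washed cells without serum. For each time and biological replicate, I'll subtract cell-only counts, normalize to cell number, and take R = fucoidan counts / vehicle counts. Then I'll test whether coating and fucoidan interact on the log scale.

A rise for bare particles alongside a fall for coated ones points to protein recognition. Unchanged coated counts beside that rise could mean concealed blockade, while parallel rises give no sign of recognition.

Evidence for the boost is slim, and I can't assume its size at earlier times. Nor can I call R(coated)/R(bare) a receptor fraction, since the boost may differ with coating. I'll verify viability and surface SR-A1, then confirm with a blocking antibody.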